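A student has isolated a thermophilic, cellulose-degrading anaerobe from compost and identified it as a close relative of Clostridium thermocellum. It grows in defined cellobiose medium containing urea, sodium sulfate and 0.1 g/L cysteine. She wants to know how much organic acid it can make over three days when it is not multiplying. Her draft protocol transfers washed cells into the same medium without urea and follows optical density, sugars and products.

**1. Why might her protocol underestimate acid production?**

A nutrient withheld to stop growth may also support catabolism. Without nitrogen, C. thermocellum slows after about a day and leaves roughly half its cellobiose. One unproven explanation is that ammonium activates its pyruvate-forming enzymes. Her isolate could share that dependence.

**2. What should she try instead?**

She should retain urea, omit sodium sulfate and lower cysteine to 0.01 g/L, replacing any bulk sulfates with chlorides. Anaerobically washed cells, started at an OD600 of 0.6 to 0.7, should double about once. Time zero is the start of the plateau. The recipe has limited support and may not transfer between species, so she must confirm that acids keep accumulating beyond 24 hours without further growth, alongside complete-medium and sugar-free controls.

**3. How should she express her results?**

She should subtract half the moles of glucose released from the moles of cellobiose consumed, then divide each acid, including lactate, by that amount. Because activity can decline, she should give rates per biomass for successive intervals, labeled as sulfur-limited.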